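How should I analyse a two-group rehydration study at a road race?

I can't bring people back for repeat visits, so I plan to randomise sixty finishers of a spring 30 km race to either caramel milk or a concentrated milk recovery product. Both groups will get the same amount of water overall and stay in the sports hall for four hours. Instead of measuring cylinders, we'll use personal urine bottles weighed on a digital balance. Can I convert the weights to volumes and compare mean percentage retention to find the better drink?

Weighing the bottles is fine, but you also need to record stool. After prolonged running, milk drinks are partly malabsorbed, even by people with no known lactose intolerance. The unabsorbed carbohydrate holds water in the bowel, and some runners get diarrhoea. Your formula, (intake − urine)/intake, scores that water as retained. Randomisation balances the runners between groups, but cannot remove a loss caused by the drink itself.

Concentrated milk tends to give more malabsorption and less urine than ordinary flavoured milk, with a saving on the order of 130 ml over four hours. It may also give more stool, though evidence for that is thin. These effects are known for mild dehydration in temperate conditions with fairly quick drinking, and your finishers may be drier, so check in your own groups.

1. Keep water intake matched, including anything people bring with them.
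2. Over exactly the period of urine collection, record each person's bowel movements, consistency and approximate mass. Pre-weighed, sealable containers will do.
3. Enter zero for anyone who has no movement, and include them in the group mean. Averaging only those who go would hide a difference in how many go.
4. Calculate the urine saving as mean urine in the higher-urine group minus mean urine in the lower-urine group.
5. Calculate extra stool as mean stool in the lower-urine group minus mean stool in the other, treating grams as roughly millilitres. Give confidence intervals for both differences, since bowel responses vary widely and your runners aren't their own controls.
6. Ask about diarrhoea after people leave, because symptoms rise around three to four hours into recovery.

If stool recording proves impossible, present the retention figures as upper bounds. With records, trust the urine ranking when the extra stool is small beside the saving. When it rivals the saving, measure stool water and compare (intake − urine − stool water)/intake, or, failing that, report the ranking as unresolved.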